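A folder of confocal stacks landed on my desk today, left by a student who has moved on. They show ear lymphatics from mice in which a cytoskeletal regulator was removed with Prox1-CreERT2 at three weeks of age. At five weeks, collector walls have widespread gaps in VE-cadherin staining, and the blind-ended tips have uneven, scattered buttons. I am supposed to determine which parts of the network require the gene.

I should delete the gene in collectors while sparing capillaries before assigning it any role at the tips. Reading each defect as a local requirement is tempting, but badly damaged collectors can scramble buttons in genetically normal capillaries within a fortnight, without injury or another challenge. These stacks fit either explanation.

I will use Pdgfb-CreERT2 at the same age and verify its pattern with a reporter. Tamoxifen-treated Cre-negative littermates will supply my baseline, since spared tips in mutants are the very thing under test. After identifying segments anatomically, I will score collector continuity and button length, spacing and orientation for each animal.

If unrecombined tips still deteriorate, the original cross cannot demonstrate a capillary requirement, though one could coexist. I would then check that collector damage comes first and tracer drainage is poor, and try sparse deletion that leaves collectors healthy. If tips stay normal beside comparably damaged collectors, a local role becomes more likely.

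The precedent is only qualitative imaging after Efnb2 loss, so my gene may behave differently.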